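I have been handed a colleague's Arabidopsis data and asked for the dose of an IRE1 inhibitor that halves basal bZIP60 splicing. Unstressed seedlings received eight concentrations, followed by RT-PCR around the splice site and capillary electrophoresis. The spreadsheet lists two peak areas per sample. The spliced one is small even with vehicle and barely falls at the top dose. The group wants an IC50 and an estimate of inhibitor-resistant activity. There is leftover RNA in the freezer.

Most people would fit the raw spliced fraction and call the plateau resistant activity. But unspliced bZIP60 can generate a spliced-length peak during PCR, probably via its double hairpin, and no IRE1 inhibitor would remove that. My plateau, or my whole curve, could be artifact.

So I need to reamplify, with genomic DNA replicates at comparable unspliced input under identical conditions and on one run. I will add a DTT positive and, ideally, IRE1 double mutant cDNA.

Are both peaks linear on dilution? If so, I will fit 100 × (f − b) / (1 − b), taking f as each sample's spliced molar fraction and b as the genomic one. If the big peak saturates, I will calibrate with spliced RNA standards and fit copies per microgram minus the genomic background in those units.

Before fitting anything, I must see whether vehicle samples sit three standard deviations above mean background. If they do not, I have no measurable basal splicing to halve and no evidence of resistance. I would then propose repeating the doses in DTT-induced seedlings.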